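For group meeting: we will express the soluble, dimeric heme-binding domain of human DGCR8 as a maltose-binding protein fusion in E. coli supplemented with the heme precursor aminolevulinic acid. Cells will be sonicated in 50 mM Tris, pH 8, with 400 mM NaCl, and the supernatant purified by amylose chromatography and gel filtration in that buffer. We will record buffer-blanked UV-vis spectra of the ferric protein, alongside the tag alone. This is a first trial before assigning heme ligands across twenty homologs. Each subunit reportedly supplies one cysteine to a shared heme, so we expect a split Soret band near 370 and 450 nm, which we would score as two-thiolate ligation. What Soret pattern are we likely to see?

The expected spectrum requires ferric heme held between two cysteine thiolates, so the main question is whether this preparation would disturb that site or obscure its absorbance.

Ligand replacement would be the most serious problem, since exchanging one thiolate for a nitrogen donor would tend to give a single Soret peak near 420 to 425 nm. However, amylose columns are eluted with maltose, so no imidazole is introduced. Tris and chloride are poor competitors for an enclosed heme site, and pH 8 is compatible with thiolate coordination. The buffer also contains nothing that should reduce the iron. Cysteines in heme-free protein could oxidize without reductant, but that would chiefly cost occupancy rather than alter the spectrum of loaded dimers.

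The fusion could matter if it prevented dimerization. Maltose-binding protein is monomeric, though, and the domain supplies its own dimer interface, while the planned gel filtration will reveal aggregation or a gross failure to assemble. Aminolevulinic acid supports heme loading, and incomplete loading would weaken both bands without moving them.

The tag alone is an imperfect match for the fusion because it lacks any nonspecific heme sites on the domain. Even so, loosely bound heme or accumulated porphyrin would absorb mainly around 390 to 420 nm and would not mimic a strong 450 nm band. Two purification steps should remove free pigment, and neither the tag nor maltose absorbs appreciably in this region. Scattering would add a sloping baseline rather than two peaks.

None of these considerations gives a reason to expect altered ligation, and the human domain is a sensible reference for the homologs. You are likely to see a split Soret band near 370 and 450 nm, with essentially no Soret signal from the tag alone. The trial should proceed as planned.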